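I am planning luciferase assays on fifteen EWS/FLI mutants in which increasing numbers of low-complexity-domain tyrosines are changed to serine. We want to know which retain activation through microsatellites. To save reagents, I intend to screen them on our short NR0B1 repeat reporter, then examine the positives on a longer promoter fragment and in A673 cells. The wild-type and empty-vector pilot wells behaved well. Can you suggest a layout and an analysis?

Move the longer fragment into the first round and use it for all fifteen. Your sequence of tests would discard any mutant that is nearly inert on the bare repeat but as strong as wild type in the native promoter. The pilot cannot expose this, because wild type activates both.

Use about 1.6 kb of NR0B1, covering the start site and the same repeat allele, in promoterless firefly. Add repeat-free controls for both constructs to establish whether induction requires the microsatellite. Include wild type, empty vector and an EWS-domain deletion, and verify comparable protein amounts.

Calculate F as firefly/Renilla over the matching empty-vector ratio, then (F_mutant − 1)/(F_wild-type − 1) for each reporter without pooling. Judge both against the deletion's replicate range. Record active for two positives, context-dependent for one, and inactive in these assays for none.

Split results are documented only narrowly, and neither reporter guarantees endogenous function. In A673 cells, deplete EWS/FLI and rescue with examples of each group, negatives included. Compare RNA sequencing profiles with wild-type rescue, and assay transformation independently.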